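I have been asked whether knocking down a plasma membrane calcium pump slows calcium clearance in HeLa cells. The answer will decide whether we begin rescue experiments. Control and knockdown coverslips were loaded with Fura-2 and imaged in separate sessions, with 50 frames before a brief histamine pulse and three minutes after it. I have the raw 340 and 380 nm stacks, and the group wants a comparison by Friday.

A quick comparison could credit the pump with a difference caused by the dye. The two signals can fade at unequal rates, and the resulting ratio drift may differ between sessions. By calculation, a response of 0.2 ratio units with a 25-second decay time appears to take about 22 seconds with downward drift of 0.0005 units per second, or 31 with the same drift upward. That gap could pass for a phenotype, and subtracting a fixed baseline would preserve it.

I'll therefore treat each recording separately.

1. I'll confirm that illumination was unchanged, register the stacks, remove background and compute ratios for individual cells and for the whole cell-covered field.

2. I'll fit D(t) = a·exp(−bt) to the field trace before histamine, with b unrestricted in sign. Keeping the final frames out matters especially here. Cells that clear calcium slowly will finish elevated, so using those frames would remove the very effect I'm seeking.

3. I'll extrapolate to the last frame and convert each cell's ratio to Rc(t) = R(t)·D(0)/D(t). I can skip this if the total projected drift is negligible beside my weakest response. Spontaneous activity before histamine would make the fit untrustworthy, so I'll flag any such recording.

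4. Next I'll average each cell's corrected resting values, omitting points more than two standard deviations out, and subtract the result.

5. I'll locate the peak A at tp, fit A·exp[−(t − tp)/τ] and examine the residuals, adding a constant if there is a plateau. My clearance measure is 1/τ.

6. I'll verify that baselines are level and nonresponding cells remain so to the end. Long τ values from dim or weakly responding cells may just be noise.

7. Finally, I'll compare the groups with coverslips as replicates, repeating the comparison as each b varies within its uncertainty. I'll recommend rescue experiments only if slower clearance holds up.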